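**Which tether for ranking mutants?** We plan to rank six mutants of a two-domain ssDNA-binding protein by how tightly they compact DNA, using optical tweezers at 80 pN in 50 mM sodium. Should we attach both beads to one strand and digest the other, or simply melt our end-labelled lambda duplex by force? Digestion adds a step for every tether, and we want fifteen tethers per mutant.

**Best answer.** Your options differ in whether something slack hangs beside the element under tension. Whenever an idle element gets fastened to a loaded one, each carries less force and stretches less. The assembly shortens even though nothing has folded.

Force melting usually leaves the complement attached and largely peeled. A protein can shorten this tether far more than it shortens a lone strand, probably by tying the two together. Your best "compactor" might therefore just be your best bridger, and a mutation that weakens bridging would be misfiled as a wrapping defect.

So take the digestion route, because load sharing alone can give about 0.05 nm/nt at 80 pN. Confirm that each digested tether follows the extensible freely jointed chain, and use the fit to calculate x(80) − x(40), the extension lost when two strands split the force. Any melted-duplex shortening near that value points to coupling, and a smaller one could be partial coupling. Rank the mutants on the true single strand, at comparable occupancy and at several forces down to about 10 pN, since high tension suppresses real compaction.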